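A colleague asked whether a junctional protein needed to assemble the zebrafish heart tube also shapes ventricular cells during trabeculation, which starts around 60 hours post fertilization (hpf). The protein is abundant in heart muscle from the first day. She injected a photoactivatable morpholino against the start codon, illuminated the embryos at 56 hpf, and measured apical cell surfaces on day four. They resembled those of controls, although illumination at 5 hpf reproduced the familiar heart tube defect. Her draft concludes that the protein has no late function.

This experiment cannot yet support that conclusion. The early exposure shows that the reagent works, but the late one allowed only four hours for the morpholino to bind and for an established pool of protein to disappear. That can take nearly a day, and even ten hours may be too little. Her cells may well have begun trabeculation with plenty left.

She should subtract about 22 hours from the onset and repeat the illumination at 38 hpf, with further groups at 32, 44 and 50 hpf. The time to keep is the latest that clearly alters the cells while sparing earlier heart structure. The heart is still taking shape at those ages, but leftover protein will probably sustain it for a time.

This lead is borrowed from a few retinal genes, so she needs to stain hearts at 60 hpf to confirm depletion. She should also keep injected siblings unlit and verify that the muscle still differentiates. If every effective exposure damages early development, a direct inhibitor of the protein, where one exists, would let her intervene later.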